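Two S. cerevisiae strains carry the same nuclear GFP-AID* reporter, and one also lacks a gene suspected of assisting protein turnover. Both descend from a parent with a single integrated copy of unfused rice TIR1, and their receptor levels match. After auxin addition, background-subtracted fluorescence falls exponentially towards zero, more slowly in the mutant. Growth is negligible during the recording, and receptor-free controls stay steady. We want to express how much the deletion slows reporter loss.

Suppose each reporter molecule is removed with probability k per unit time, and new synthesis is negligible. Then dF/dt = −kF, so ln[F(t)/F(0)] = −kt.

Receptor design contributes to k. In budding yeast, Skp1-TIR1 can degrade more slowly than plain TIR1 while preserving the baseline better, which would confound a comparison between strains carrying different designs. Here both carry the same unfused receptor at matching levels, so the ordinary analysis holds.

Fit each logarithmic slope, calculate the half-life as ln(2)/k, and report the mutant-to-parent half-life ratio with its uncertainty across replicates.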